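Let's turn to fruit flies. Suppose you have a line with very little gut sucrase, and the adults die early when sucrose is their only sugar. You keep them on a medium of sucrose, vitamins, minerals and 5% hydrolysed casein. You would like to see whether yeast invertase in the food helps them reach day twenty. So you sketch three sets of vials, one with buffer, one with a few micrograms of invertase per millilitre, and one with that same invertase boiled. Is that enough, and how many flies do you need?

Ask yourselves what a fly could gain from boiled invertase. If this were a larva unable to get at the protein inside a leaf, it might gain a good deal, because a little exposed protein can partly rescue such an animal. We would then budget for an in-between result and add an albumin group.

But look at the recipe. Every millilitre holds fifty milligrams of predigested protein. A few more micrograms won't matter. So yes, three sets are enough, and you can expect the two controls to run together.

Say you care about a rise from 30% to 60% survival. Multiply each proportion by one minus itself, and add the answers to get 0.45. Divide by the squared difference, 0.09, and multiply by 7.85, for 80% power at the two-sided 5% level. That's about forty flies per treatment. With m flies per vial and a within-vial correlation ρ, scale that by 1 + (m−1)ρ.

Check that your invertase works and that boiling stops it, randomise the vials, and fit a Cox model clustered by vial.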